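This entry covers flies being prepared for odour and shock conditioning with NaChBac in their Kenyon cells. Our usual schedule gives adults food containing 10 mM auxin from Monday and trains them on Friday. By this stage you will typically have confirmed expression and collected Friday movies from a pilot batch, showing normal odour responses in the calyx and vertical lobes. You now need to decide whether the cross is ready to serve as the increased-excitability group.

Four days of expression is long enough for dendritic and axonal calcium to recover while firing remains nearly abolished.

1. Patch somata on Friday, alongside channel-free flies fed identically, because validation must match the training day.
2. Count sharp spikes across one-second current steps that reliably fire controls. Exclude plateaus, which can be large in suppressed cells.
3. Approve the cross only if equal current evokes more spikes, since that demonstrates increased excitability.
4. If nobody can patch, average ΔF/F from all somata, because discarding silent cells conceals suppression.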